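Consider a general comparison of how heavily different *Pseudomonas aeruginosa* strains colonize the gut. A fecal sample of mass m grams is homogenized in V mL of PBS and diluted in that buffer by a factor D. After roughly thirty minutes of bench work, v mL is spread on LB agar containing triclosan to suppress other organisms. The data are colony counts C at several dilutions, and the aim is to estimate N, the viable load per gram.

Most people would take N = CDV/(vm), assuming that resistant cells all grow. To expose that assumption, follow the sample. The plate receives Nmv/(VD) viable units, of which a fraction r form colonies. Thus the expected count is rNmv/(VD), and the usual formula estimates rN.

PBS alone or triclosan alone leaves r near one. PBS followed by LB-triclosan can lower it to roughly a half in cultures, and sometimes below a tenth in feces, although the cells were viable when plated.

For two strains, the measured ratio is (r₁/r₂)(N₁/N₂). Recovery depends on strain, so it does not cancel. It apparently depends on plating density too, so no single constant corrects it.

We must therefore bring r to one experimentally. Either plate on Vogel–Bonner minimal agar without triclosan, or replace PBS with LB throughout, working quickly and keeping samples cool. The supporting evidence is narrow, and LB handling still needs validation in feces. Estimate r as selective divided by plain LB counts for identically handled pure cultures, and apply the formula once it approaches one.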